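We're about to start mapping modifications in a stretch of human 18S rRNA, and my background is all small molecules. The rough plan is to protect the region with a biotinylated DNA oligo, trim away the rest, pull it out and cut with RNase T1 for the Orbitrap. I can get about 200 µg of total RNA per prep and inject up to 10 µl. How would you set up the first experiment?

I'd start with one 40 to 60 nucleotide region containing a known modification. Digest it in silico first, since T1 cuts after G and you want unique fragments of about 4 to 15 nucleotides.

Your 200 µg contains roughly 70 pmol of 18S, so even 10% recovery is enough. Anneal 300 pmol of oligo by cooling slowly from 90°C in HEPES with 100 mM KCl. Trim with mung bean nuclease in its own buffer, titrating on small aliquots and checking by urea gel. Capture with enough streptavidin beads for all the oligo, wash with ammonium acetate and elute in water at 75°C.

Dry, redissolve in 10 µl of 20 mM ammonium acetate, heat and snap-cool, then digest with about 50 units of T1 for an hour at 37°C. Inject half onto oligonucleotide C18 at 60°C, using 200 mM HFIP, 8 mM triethylamine and a methanol gradient. Acquire negative-mode MS/MS, allowing for linear and cyclic phosphates. If ion-pairing reagents are banned, use amide HILIC.

Practise on an unmodified synthetic RNA, and avoid sodium, which splits the signal among adducts. If leached probe blocks digestion, add a DNase step. Remember that ribose methylation at G prevents T1 cleavage, and that pseudouridine is mass-silent, needing derivatization or diagnostic fragments.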